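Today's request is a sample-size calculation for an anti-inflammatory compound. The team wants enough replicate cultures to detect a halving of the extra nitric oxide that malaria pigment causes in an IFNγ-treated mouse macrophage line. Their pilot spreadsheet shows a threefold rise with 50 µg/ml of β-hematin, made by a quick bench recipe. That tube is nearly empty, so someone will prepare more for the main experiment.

My calculation depends on the next tube behaving like the last. Quick precipitation tends to produce nanocrystal clumps, which are more active by weight than parasite-sized synthetic crystals. A carefully made replacement might only double nitrite.

Taking IFNγ alone as 1, the difference to detect is (fold change − 1)/2. That is 1 for a tripling and 0.5 for a doubling. Replicate numbers scale with the inverse square of the difference, so at the same scatter I could need about four times as many cultures.

I'll ask for one large batch, acidified slowly under stirring and annealed at 70°C. It must show narrow powder diffraction peaks and uniform 0.8–1.0 µm crystals in scanning electron micrographs. Then we'll repeat the pilot beside the leftover powder, since my expectations derive from a single cell line. Rescaling by surface area would overcorrect badly.

I shouldn't call the smaller effect more realistic, either. Sparse evidence, with crystal sizes unreported, puts natural pigment above acid-precipitated material. The new pilot will include both at equal heme, and I'll calculate replicates for whichever stimulus we adopt.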